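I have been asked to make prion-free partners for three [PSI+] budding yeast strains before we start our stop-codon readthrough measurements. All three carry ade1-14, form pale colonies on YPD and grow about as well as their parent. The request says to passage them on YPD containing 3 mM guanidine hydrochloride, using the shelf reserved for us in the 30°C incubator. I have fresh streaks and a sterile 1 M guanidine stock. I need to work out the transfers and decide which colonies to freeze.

Is there any reason to question the dose? Guanidine becomes much more inhibitory in the cold. At about 22°C, 3 mM can slow even wild type or stop it forming colonies, particularly when the cells have been diluted. For plates kept that cool, I would first have to find a concentration that allowed isolated colonies and still cured.

These plates will be at 30°C, where 3 mM barely affects wild-type growth. A dose pilot is unnecessary, and I will follow the request as written.

1. I will add 3 mL of the stock per litre of autoclaved, cooled YPD agar and pour some plain YPD as well.

2. I will streak each strain for single colonies on both media and incubate at 30°C for two or three days. The untreated lines will show whether the prion is being lost spontaneously.

3. I will restreak isolated colonies twice more on their respective media. Guanidine inhibits the Hsp104 activity that makes new prion seeds, and cell division dilutes the existing ones, so each passage needs to give properly grown colonies.

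4. I will then streak all the lines on drug-free YPD and let the colour develop. Cured ade1-14 colonies should be red, while the untreated lines should stay pale.

5. I will check that the red candidates fail to grow without adenine. I will also patch them on glycerol medium to exclude respiratory-deficient petites, which would make poor partners for the comparison.

6. I will freeze two or three independently cured isolates of each strain alongside its untreated control.

Allowing for the passages and the final checks, I should set aside two to three weeks. I can pour the usual 3 mM plates today.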